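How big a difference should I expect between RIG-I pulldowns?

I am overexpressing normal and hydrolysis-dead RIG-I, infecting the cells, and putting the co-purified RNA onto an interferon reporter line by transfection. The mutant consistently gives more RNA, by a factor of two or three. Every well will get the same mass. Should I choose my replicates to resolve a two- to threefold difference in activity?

Prepare for a much wider gap, with the mutant wells close to your negative controls. Your estimate works only if the mutant collects its usual viral RNA and takes host RNA on top. But RIG-I needs hydrolysis to leave the wrong duplexes. Without it, the protein seems to get stranded on host RNA, particularly 28S rRNA, and little remains available to catch viral RNA.

Spend your extra wells on the bottom of the assay's range. Include infected-cell pulldowns of an unrelated protein and an RNA-binding mutant. Start around 250 ng per well in a 24-well plate, and dilute the wild-type sample until its signal disappears.

Use that curve, with background removed, to obtain the mutant's relative activity per nanogram. Multiply by its fold increase in RNA per recovered protein. Your hypothesis predicts roughly one, whereas loss of stimulatory RNA gives far less. If nothing rises above background, report an upper limit.

The mechanism is likely but unproven, so compare viral RNA in inputs and pulldowns, and spike mutant RNA into wild-type RNA to check for inhibition.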